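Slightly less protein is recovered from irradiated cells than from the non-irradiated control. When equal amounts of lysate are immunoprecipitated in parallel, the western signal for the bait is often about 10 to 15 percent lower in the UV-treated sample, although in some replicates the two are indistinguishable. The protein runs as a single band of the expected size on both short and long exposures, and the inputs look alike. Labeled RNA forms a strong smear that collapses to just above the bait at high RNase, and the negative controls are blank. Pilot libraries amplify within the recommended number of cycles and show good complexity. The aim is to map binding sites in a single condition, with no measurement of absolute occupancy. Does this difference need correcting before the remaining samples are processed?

No, this needs no correction, and you can process the remaining samples as planned. A difference of 10 to 15 percent is within the normal variation of an IP and western. Any real component could reflect slight UV damage to the epitope or crosslinked protein migrating above the main band, and neither would undermine a map of binding sites.

The results that matter are all good: a strong RNase-sensitive signal that collapses to the bait, blank controls and complex libraries at a normal cycle number. Peak calling does not depend on equal protein recovery from the non-irradiated sample.

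Keep the UV dose, lysate amount and RNase conditions as they were in the pilot, so that the replicates remain comparable.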